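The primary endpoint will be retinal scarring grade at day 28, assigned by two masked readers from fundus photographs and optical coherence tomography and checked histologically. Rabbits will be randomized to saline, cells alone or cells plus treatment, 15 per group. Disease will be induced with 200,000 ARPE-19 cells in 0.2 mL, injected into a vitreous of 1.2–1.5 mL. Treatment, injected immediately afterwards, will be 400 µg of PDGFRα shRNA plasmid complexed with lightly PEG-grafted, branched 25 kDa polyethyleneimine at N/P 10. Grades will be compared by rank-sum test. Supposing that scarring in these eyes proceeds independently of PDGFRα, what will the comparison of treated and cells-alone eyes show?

Silencing will contribute nothing, but scarring depends on the injected cells surviving, so the carrier dose matters. At N/P 10, 400 µg of DNA requires roughly 0.5 mg of polyethyleneimine, giving roughly 300–400 µg/mL in the vitreous. This polymer kills cultured cells at tens of µg/mL. Much of it remains unbound at this ratio, light PEG grafting is unlikely to offset a tenfold excess, and the cells meet it immediately in a slowly cleared compartment. Many will die, so a scrambled-shRNA polyplex group and a dose checked for cell viability must be added. As designed, treated eyes will probably show less scarring than cells-alone eyes, because carrier toxicity will mimic successful silencing.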